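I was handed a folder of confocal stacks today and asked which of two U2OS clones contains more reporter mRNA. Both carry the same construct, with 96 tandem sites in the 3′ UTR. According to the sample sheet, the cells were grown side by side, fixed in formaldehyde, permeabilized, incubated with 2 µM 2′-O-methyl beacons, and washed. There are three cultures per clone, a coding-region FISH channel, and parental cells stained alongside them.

First I need to establish when the probe met the RNA, and the sheet says that happened after fixation. I can therefore count these spots in the ordinary way.

The concentration would have worried me had the beacons been electroporated into living cells. There, doses from about 1.6 µM can push up the target's mRNA and protein in some lines, and FISH would simply confirm the enlarged pool. But that requires ongoing RNA production and turnover. These cells had stopped both before any beacon arrived, so I have no reason to request expression controls across probe doses.

I'll segment the cells and detect spots in three dimensions, independently in each channel. The parental cells will show me the background, and I'll apply the same thresholds to both clones. Matching the channels will give me matched/FISH spots and matched/beacon spots as routine checks on staining.

Then I'll average transcripts per cell within each culture and report the difference between clones with its uncertainty, treating cultures as the replicates.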